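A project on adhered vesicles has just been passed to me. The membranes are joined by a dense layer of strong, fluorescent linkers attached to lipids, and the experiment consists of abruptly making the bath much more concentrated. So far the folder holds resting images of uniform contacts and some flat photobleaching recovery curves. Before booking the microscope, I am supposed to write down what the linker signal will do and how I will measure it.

The linkers are anchored only in lipids, and those flat curves were recorded at rest. A blister will stretch the bonds and drive them toward close contact much harder than diffusion can. I should expect intact bonds to move aside and leave dark holes.

Blisters need a pressure jump ΔΠ above roughly c√(k·kBT), using bond density, stiffness and thermal energy. If we clear that, the patch should grow by about the hole area, without prominent rims. Its brightness goes as initial area over remaining adhered area, so it may barely change.

Fractional inward reach goes as √(D/(RKΔΠ)), with D for solute diffusivity in the gap, R for patch radius and K for water permeability. Size and spacing go as √(αz/K), with α for Darcy mobility and z for gap height. Crowding cuts D and α, so I predict, qualitatively, small holes near the edge.

I will film lipid and linker immediately, before the drive fades, and match holes to domes. Conservation rests on limited evidence, so I will total the background-subtracted contact signal. Loss beyond photobleaching would suggest breakage.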